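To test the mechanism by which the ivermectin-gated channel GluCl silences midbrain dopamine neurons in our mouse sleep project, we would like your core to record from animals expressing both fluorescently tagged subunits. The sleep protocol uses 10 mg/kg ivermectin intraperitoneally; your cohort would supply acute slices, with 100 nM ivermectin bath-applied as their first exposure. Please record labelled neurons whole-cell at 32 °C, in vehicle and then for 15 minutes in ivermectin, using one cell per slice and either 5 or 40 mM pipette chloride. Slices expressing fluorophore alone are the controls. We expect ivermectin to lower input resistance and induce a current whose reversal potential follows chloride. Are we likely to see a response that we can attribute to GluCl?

The first question is whether enough drug will reach working channels. GluCl needs both subunits, which you are supplying, and 100 nM ivermectin should be ample to open the assembled channel. Ivermectin is lipophilic and enters tissue slowly, so I would expect the conductance to build over several minutes, which your 15 minutes allows. Expression may vary enough that some labelled cells respond weakly, but that would widen the spread without erasing a group effect.

Activation also reverses very slowly, so prior dosing could have left channels open at baseline. These animals will be drug-naive, however, and recording vehicle first with one cell per slice avoids any need for washout. The remaining route to premature exposure is our rig, because ivermectin sticks to tubing and could reach the next slice.

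Next is whether the chloride shift would be measurable. Assuming about 130 mM external chloride, your pipette solutions predict reversal near −86 and −31 mV. Chloride transport and imperfect dendritic clamp could narrow that 55 mV separation, but are very unlikely to hide it. Input resistance should fall with either solution, even though the higher chloride may make the response depolarising.

Chloride dependence alone would not identify GluCl, since ivermectin can also act on native GABA-A and glycine receptors. Your fluorophore-only slices share those receptors, along with any drift from prolonged dialysis, so a response in excess of theirs can be assigned to GluCl. That would establish a conductance capable of silencing these cells, although its size need not match that produced by 10 mg/kg in vivo.

You are therefore likely to see a response attributable to GluCl, and we should go ahead as planned, cleaning the chamber and cleaning or replacing exposed tubing between slices.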